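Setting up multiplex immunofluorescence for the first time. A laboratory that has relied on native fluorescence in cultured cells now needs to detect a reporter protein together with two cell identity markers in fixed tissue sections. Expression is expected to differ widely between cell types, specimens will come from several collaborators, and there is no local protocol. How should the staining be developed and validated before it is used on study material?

Optimise each antibody alone, combine them, and then test the panel on pilot tissue from every collaborator before fixing the protocol.

- Agree on fixation first, for example 4% paraformaldehyde perfusion with overnight post-fixation, since differences here can mimic differences in expression.
- Choose primaries from three species, such as chicken, rabbit and mouse, with cross-adsorbed donkey secondaries. Detect the reporter with an antibody in its native channel, and put the weaker identity marker in far red.
- Start with 5% donkey serum and 0.3% Triton, primaries overnight at 4 °C, and secondaries at 1:500 for two hours. Titrate three or four dilutions around the supplier's recommendation.
- Compare adjacent sections with and without heat retrieval before calling a cell type negative. In fixed brain, anti-GFP can miss astrocytes despite bright neurons, probably through epitope masking. For that tissue, try 0.1 M Tris (pH 8.0) with 50 mM glycine at 80 °C for 15 minutes before blocking. Citrate is a common alternative. Retrieval may add nothing, so keep it only if detection improves, negative tissue stays blank and both markers survive.
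- Include known positive and reporter-negative tissue for specificity, unstained sections for autofluorescence, and no-primary sections for secondary background. Image single stains in every channel to reveal bleed-through.
- Confirm that the multiplex matches the single stains, using sequential acquisition with settings that detect dim cells without saturating bright ones.

If the weakest cells remain indistinguishable from negative tissue, try tyramide amplification, accepting that intensity will be less quantitative. Proceed once blinded scorers agree and the controls pass in two independent runs. Thereafter, mix collaborators' specimens across batches and include a section from the same reference specimen in every run.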